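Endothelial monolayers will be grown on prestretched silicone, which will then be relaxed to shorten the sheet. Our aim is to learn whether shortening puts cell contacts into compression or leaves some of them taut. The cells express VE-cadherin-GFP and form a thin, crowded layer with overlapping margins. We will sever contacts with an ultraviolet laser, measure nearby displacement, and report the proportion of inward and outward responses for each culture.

An outward response will count as evidence of tension only after nuclear damage is excluded. Thin, overlapping cells can have nuclei beneath their contacts, and in fly amnioserosa, striking these is associated with movement resembling tensile recoil. Whether endothelium does the same needs checking.

Cells will therefore also express H2B-mCherry. Stacks taken just before firing will guide cuts away from every nucleus, with a margin based on pilot damage. Stacks taken afterwards will be scored blind to direction. Accidental hits will be left out of the main proportions and tabulated separately against movement.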